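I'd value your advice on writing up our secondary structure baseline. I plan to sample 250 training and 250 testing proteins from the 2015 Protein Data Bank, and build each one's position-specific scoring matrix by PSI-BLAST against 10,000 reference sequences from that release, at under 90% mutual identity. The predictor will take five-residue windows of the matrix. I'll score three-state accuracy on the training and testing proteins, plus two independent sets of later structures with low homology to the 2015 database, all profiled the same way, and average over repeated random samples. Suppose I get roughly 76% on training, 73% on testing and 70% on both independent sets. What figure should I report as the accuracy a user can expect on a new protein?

Let's ask what each number was measured on. Profile-based prediction grew up on proteins with plenty of sequence relatives, and a random test split assumes that future proteins resemble the sampled ones. Our training, testing and reference sequences all come from one release, where a 90% cutoff leaves many relatives. A novel protein may lack that support.

So we set aside 76%, which includes fitting to the training data. The 73% is held out, but probably benefits from shared families and richer profiles. Our later, low-homology sets largely remove that advantage while using the same pipeline.

Could 70% be misleading because those sets are unusual? They would both need a similar bias of a few points, and their agreement makes a quirk of one set unlikely. They may be slightly pessimistic for proteins from familiar families, but they suit a claim about new ones.

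We should report about 70% three-state accuracy as the expected average for a new protein with low homology to the 2015 database, using this 10,000-sequence reference. We can list 73% as within-release test accuracy and 76% as training fit, and give the spread across proteins, since individual predictions will vary well beyond those gaps.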